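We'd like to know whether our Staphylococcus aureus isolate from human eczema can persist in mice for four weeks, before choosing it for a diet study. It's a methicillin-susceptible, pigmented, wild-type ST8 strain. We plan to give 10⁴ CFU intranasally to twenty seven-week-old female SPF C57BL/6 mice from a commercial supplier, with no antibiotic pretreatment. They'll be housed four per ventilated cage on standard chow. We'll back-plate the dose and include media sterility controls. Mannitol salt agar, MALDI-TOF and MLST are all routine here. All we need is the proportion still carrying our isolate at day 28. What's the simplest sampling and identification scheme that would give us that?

The scheme depends on what else could grow from these mice and be counted as your isolate. Mouse commensals such as Staphylococcus xylosus can ferment mannitol and may be pigmented, so yellow colonies prove little, but MALDI-TOF separates them readily. The modest dose and intact flora may give low carriage, though that would be a legitimate answer to your question. It does favour plating nasal tissue, since swabbing such small nostrils can miss light colonization.

The harder case is S. aureus that arrives with the animals. SPF means free of a specified list of organisms, and many commercial barriers tolerate S. aureus, which passes from mothers to pups and persists. A resident strain could look identical on the plate, give the same MALDI-TOF identification and be methicillin-susceptible too. Your dose counts and sterility controls would never reveal it, so you could score high persistence after your isolate had disappeared. MLST distinguishes common mouse lineages such as ST88, although an ST8 result is only convincing if the mice had no ST8 beforehand.

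Sharing among cagemates also matters, because a positive mouse may have been recolonized by a neighbour. That still counts as carriage under your housing conditions, but the twenty animals represent five independent groups, so give the results by cage alongside the overall proportion.

I would culture a nasal swab and fresh faeces from every mouse before dosing and type any S. aureus, replacing the batch in the unlikely event that it carries ST8. At day 28, cull and plate homogenized nasal tissue and caecal contents on mannitol salt agar for 48 hours. Confirm suspect colonies by MALDI-TOF, then run MLST on one per positive mouse, or several if residents were found. Count a mouse as carrying your isolate only when you recover ST8, noting the site. Your supplier's mice may well be clean, but I am confident that species identification alone is too weak a basis for choosing the strain.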